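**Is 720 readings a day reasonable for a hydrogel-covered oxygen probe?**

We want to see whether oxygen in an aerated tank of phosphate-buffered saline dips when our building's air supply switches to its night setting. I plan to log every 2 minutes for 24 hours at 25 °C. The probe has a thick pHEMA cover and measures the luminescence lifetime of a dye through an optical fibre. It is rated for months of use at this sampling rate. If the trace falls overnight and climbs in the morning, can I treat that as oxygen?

Yes, and your schedule is fine.

There is a real problem with a similar-sounding setup. When platinum microelectrodes under thick pHEMA receive a voltage pulse every 2 minutes in air-saturated buffer, their signal increases by about two thirds within a day. It looks like rising oxygen, and it is why those electrodes should be read hourly for slow trends.

Your probe measures luminescence lifetime. The electrode effect may come from intermediates of electrochemical oxygen reduction altering the gel, or from voltage pulses activating the platinum surface. Both routes require a pulsed electrode, and your probe has none. Having the same hydrogel cover does not bring the problem with it.

You can run this as an ordinary oxygen log:

1. Hydrate and calibrate the probe as you normally do, so that the meter converts lifetime into oxygen. Percentage of air saturation is a convenient unit for your question.

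2. Mount it in the tank at 25 °C, in its usual position, and let the reading settle with the air supply on its daytime setting.

3. Start logging every 2 minutes, around midday. That gives you daytime readings on both sides of the night period within a single 24-hour record.

4. Note when the air supply changes to its night setting and when it changes back. Plot oxygen against clock time and mark both moments.

5. Average the settled daytime readings, and subtract the average over the lowest sustained stretch of the night. The difference is the size of the dip. Read its start and recovery times from the plot.

Keep all 720 readings, and report an overnight fall followed by a morning climb as a dip and recovery in the tank's dissolved oxygen.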